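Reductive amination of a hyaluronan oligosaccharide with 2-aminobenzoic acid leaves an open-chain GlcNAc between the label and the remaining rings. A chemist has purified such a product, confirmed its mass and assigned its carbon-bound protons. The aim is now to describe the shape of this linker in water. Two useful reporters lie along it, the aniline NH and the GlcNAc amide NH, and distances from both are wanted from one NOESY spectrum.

The customary approach takes generic exchange constants and settles on pH 7.5 to 8, but those constants need not describe this linker.

Exchange with water at rate k adds about k/π hertz to a line and drains its NOEs. Suppose the aniline exchanges mainly by protonation, at kA × 10^(−pH), and the amide by base catalysis, at kB × 10^(pH − pKw). One rate falls as the other rises, so the faster of them is smallest when they are equal:

pH = [pKw + log10(kA/kB)]/2.

If kA is ten times larger than assumed and kB ten times smaller, the optimum climbs a whole unit. Guessed constants therefore cannot define the search range. For this linker, expect an optimum near 9.4, with the amide still usable. That value derives from one compound and the mechanism is only the likely one, so locate the optimum yourself.

Record 1D spectra in 95% H2O/5% D2O from pH 6 to about 10 at the NOESY temperature, sampling densely beyond 8.5. Choose the point that best serves the weaker NH. Finally, compare proton and carbon shifts with those at pH 6. Because shifts respond to conformation, negligible changes support one structure across that range.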